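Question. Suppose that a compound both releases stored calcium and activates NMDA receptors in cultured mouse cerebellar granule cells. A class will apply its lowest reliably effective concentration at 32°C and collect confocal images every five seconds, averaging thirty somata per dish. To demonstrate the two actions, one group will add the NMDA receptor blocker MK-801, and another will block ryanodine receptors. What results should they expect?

Model answer. Although the groups work separately, both collect their evidence from the same portion of the system. A route that bypasses that portion will be missing from both accounts, which will then match. Surveys of antimicrobials in dairy feed have this weakness: mill invoices and farmer interviews can list identical herds while both omit products bought directly from veterinarians.

The unrecorded supply here is calcium entering through NMDA receptors, probably on neurites. The class may therefore see no effect of MK-801 and complete loss of the rise under store blockade, even with substantial influx under way. This isn't guaranteed for every compound, but the low dose is a further reason to expect it, as somatic MK-801 sensitivity can require a higher concentration. Comparing notes, the groups would confidently reject an action that the compound really has.

To demonstrate both actions, they should run a concentration series extending at least threefold higher, focus on planes containing neurites, and measure somata, neurites and total cellular area separately. Neurite imaging should reveal the block if the proposed location is right, but a negative needs a direct influx assay. Have trained staff measure ⁴⁵Ca uptake over ten minutes, subtract each blocker's effect alone, and look for evoked uptake that MK-801 prevents and store blockade spares.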